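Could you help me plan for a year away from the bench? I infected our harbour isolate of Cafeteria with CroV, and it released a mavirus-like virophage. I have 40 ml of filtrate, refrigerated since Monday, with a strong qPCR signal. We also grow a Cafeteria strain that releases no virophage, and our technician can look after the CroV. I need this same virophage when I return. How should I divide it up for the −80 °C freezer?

Freeze it inside cells. Free particles reportedly lose infectivity when frozen, and your harbour isolate may release a different mixture next time. The freezing evidence is thin, so compare a thawed aliquot with a refrigerated one, but start this plan now.

1. Filter twice at 0.22 µm to remove CroV. Add several doses to your second strain, without CroV, so the virophage can integrate while the cells survive.
2. For a week, transfer 1 ml into 20 ml of medium every second day.
3. Run polymerase B qPCR on washed cells, and pick a culture with 0.1–0.3 copies per host genome.
4. Seed several 96-well plates at 0.3 cells per well, and screen a week later.
5. Cryopreserve positive clones and the unmodified strain by a tested protocol. Have your technician renew the refrigerated CroV every few months.

To recover it, infect thawed, expanded cells with CroV at a multiplicity of infection (MOI) of 0.01–0.1, and filter twice once 90% have died. Yield will be low, so amplify once in unmodified cells, with virophage MOI at most 0.01 and CroV MOI 0.1. Rehearse this from a frozen vial and sequence the product before leaving.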